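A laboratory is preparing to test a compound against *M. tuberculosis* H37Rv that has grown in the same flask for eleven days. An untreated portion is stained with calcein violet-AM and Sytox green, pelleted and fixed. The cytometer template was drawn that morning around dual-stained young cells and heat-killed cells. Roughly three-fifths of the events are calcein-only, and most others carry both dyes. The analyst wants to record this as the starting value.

Such a reading would need investigation in an exponentially growing culture. Young cells load calcein well and retain it through fixation, giving about 90–95% calcein-only unless the Sytox boundary cuts through their cluster. This flask, however, is eleven days old, and its gates already follow stained controls. About 60% is ordinary at that age, because ageing cells become double-positive even while colony counts stay high. Record the value as measured, proceed with the experiment, and compare each treated sample with untreated cells of the same age.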